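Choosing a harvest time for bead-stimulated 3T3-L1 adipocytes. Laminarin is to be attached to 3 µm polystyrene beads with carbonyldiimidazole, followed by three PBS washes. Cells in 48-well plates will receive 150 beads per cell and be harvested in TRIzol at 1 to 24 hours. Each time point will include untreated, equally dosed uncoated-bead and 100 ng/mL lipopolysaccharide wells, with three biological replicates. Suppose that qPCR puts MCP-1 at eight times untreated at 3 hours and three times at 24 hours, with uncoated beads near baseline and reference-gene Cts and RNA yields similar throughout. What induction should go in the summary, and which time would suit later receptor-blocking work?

Your qPCR measures MCP-1 transcript relative to reference RNA, so it could rise through cell stress as well as receptor signalling. A load of 150 beads per cell makes toxicity worth considering, but enough damage to drive an eightfold rise should generally show as falling RNA yield or later reference Cts by 24 hours. Both are steady, equally dosed uncoated beads do little, and the response is early and then subsides. Bead-induced killing is therefore an unlikely explanation.

The transcript also cannot tell you which ligand was sensed. Endotoxin carried over from the laminarin could stay on the beads through PBS washes and give a similar time course, and your uncoated beads would not reveal it. Nothing here shows that this happened. It would affect attribution to β-glucan, but it would not change the measured induction or the best sampling time, and the receptor work is the place to resolve it.

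I would write that laminarin-coated beads raised MCP-1 mRNA about eightfold over untreated cells at 3 hours, declining to about threefold at 24 hours, with uncoated beads near baseline. Call 3 hours the peak only if your other time points support that. Use 3 hours for blocking, since it gives more room to detect partial inhibition and less time for secondary cytokine signalling. Include a TLR4 inhibitor such as TAK-242, verified against your LPS wells, before describing the response as glucan recognition.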